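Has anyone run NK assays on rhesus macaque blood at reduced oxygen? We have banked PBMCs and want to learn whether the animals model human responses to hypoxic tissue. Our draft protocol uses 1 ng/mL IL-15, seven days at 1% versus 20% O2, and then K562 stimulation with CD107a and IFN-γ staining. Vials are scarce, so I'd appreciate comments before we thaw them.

Add a day 3 harvest, or you could mistake timing for a species difference. Human PBMCs show suppression of both markers then. At seven days, degranulation is level and hypoxic IFN-γ is higher, apparently because normoxic cells lose output through division, yet hypoxic killing is still poor.

The human evidence is slim and may not transfer, so pilot both days in a few animals with a division dye. Avoid NK enrichment, which can hide the effect. Compare each animal's target-induced responses as a 1%/20% ratio, display both arms, and judge late cytotoxicity by K562 death.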